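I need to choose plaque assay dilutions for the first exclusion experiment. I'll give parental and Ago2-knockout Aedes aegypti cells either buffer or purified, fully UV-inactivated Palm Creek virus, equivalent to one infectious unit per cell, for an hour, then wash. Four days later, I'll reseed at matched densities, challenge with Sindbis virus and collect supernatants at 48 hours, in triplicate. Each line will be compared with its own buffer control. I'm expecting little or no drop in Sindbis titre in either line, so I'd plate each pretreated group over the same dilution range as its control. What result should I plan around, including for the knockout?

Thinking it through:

What does exclusion usually depend on? It generally needs the first virus to replicate, occupying host resources or sustaining an antiviral response. Fully inactivated Palm Creek virus cannot replicate. So my starting expectation matches yours.

Could the particles protect the cells anyway? The best route I can see is that incoming protein or damaged RNA primes an innate response. But the dose is modest, the exposure lasts an hour, and the cells then have four days to degrade and dilute it. Purification makes carryover of antiviral factors from producer cells unlikely. Could particles block Sindbis entry? I doubt that would survive washing, membrane turnover and reseeding.

What about lasting RNA interference? Mosquito cells can copy viral RNA into DNA that feeds small RNA production. Here there is little template and no newly made replication intermediate. Any small RNAs would also target a flavivirus. Sindbis is an alphavirus, so I would not expect a useful sequence match.

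Might the knockout behave differently? Losing Ago2 could let a trace of surviving virus grow more readily, but complete inactivation rules that out. Dicer-2 remains and could still sense RNA. Yet losing Ago2 gives it no continuing supply to sense. I see no convincing way for this to become durable protection. The likelier difference is that Sindbis grows better in the knockout, with or without pretreatment. That gap may be modest by 48 hours, and separate buffer controls account for it.

I would plan around little or no drop in Sindbis titre in either line. I am fairly confident of that, though less sure how far apart the two baselines will be. Go ahead and plate each pretreated group over the same tenfold series as its own control, letting the knockout pair run a step or two more dilute if you don't yet know its yield.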